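Dear student,

Imaging spread platelets is meant to reveal whether their contractile machinery works. Yet mild inhibition of the motor myosin can halve their pull while leaving their shape alone, probably because looking normal takes little motor activity. Any outcome that asks so little of a protein can conceal a large loss.

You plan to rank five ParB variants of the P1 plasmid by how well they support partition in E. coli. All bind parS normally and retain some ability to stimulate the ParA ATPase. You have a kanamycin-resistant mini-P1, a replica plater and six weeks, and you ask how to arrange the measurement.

Inheritance is your platelet shape, and ATPase stimulation your pulling force, so weakened variants might look healthy. In the related mini-F system they do, when the genes are expressed beside their centromere, even constitutively. The mechanism is unknown, and for P1 this is only a suspicion.

To settle it, measure each allele at its native locus, and also supply the whole operon from a compatible low-copy vector to a parS plasmid lacking partition genes and any killing system. Tune expression until wild type stabilizes fully, include empty vector, and select only for the supply plasmid. If P1 behaves like F, alleles that tie in the first arrangement should separate widely in the second, and you should rank them there.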